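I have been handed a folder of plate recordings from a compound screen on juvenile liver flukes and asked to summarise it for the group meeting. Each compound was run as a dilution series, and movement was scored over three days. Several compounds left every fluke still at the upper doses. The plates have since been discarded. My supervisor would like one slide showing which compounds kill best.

These scores arise from muscle activity, which stops in paralysed and dead flukes alike. A completely still juvenile can live for days, even at about a thousand times the motility IC50, so I cannot rank killing by stillness or potency. My slide will say "motility inhibition", give the numbers moving, and list survival as "not determined". Filming again would settle nothing. I will request a fresh exposure ending in fluorescein diacetate and propidium iodide staining, where green alone means viable and red alone means dead. Any claim of killing must wait for that.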